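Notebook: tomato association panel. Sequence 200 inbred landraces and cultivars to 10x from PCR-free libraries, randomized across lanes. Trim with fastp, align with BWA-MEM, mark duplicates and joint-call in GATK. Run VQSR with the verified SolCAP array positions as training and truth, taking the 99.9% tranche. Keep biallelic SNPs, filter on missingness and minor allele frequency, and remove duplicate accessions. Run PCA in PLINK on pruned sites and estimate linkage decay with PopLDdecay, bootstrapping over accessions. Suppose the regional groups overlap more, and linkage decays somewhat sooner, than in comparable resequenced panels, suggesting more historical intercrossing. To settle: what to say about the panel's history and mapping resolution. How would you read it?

Before crediting history, I want to ask whether the calling could produce both patterns. Lane randomization and PCR-free libraries make batch and amplification effects unlikely, and 10x is adequate for mostly homozygous lines. Duplicate accessions have been removed, so they should not distort the comparison.

VQSR gives me more pause. It was built around human resources with millions of trusted variants. SolCAP offers only several thousand, mostly in genes and chosen because they assay cleanly. That is a small, narrow sample from which to model a repeat-rich genome. Retaining 99.9% of those sites also lets roughly the worst handful set the threshold, which could be very permissive. The tranche describes sensitivity to known sites and does not tell me how many false ones pass.

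Collapsed paralogues and mismapped repeats could therefore remain. They tend to be well covered and appear variable in many accessions, so missingness and allele frequency filters would spare them. Because their genotypes correlate poorly with neighbouring SNPs, they lower average linkage and can shorten the apparent decay distance. Pruning then favours those same uncorrelated sites, which can blur regional groups in the PCA. The two observations could thus share one cause, and bootstrapping accessions would simply reproduce it. Real intercrossing remains plausible, but inbreeding offers a way to distinguish them: old recombination leaves homozygous mosaics, whereas collapsed repeats look heterozygous across many lines.

I would withhold the claims of extra intercrossing and finer mapping resolution, since there is a substantial risk of overstating both and drawing candidate intervals too narrowly. My one change is to replace VQSR with hard filters that include excess depth and per-site heterozygosity, then rerun both analyses. I am fairly sure the present filtering is unreliable, though unsure how much of the difference it explains. If both patterns persist, more historical intercrossing becomes a reasonable reading.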